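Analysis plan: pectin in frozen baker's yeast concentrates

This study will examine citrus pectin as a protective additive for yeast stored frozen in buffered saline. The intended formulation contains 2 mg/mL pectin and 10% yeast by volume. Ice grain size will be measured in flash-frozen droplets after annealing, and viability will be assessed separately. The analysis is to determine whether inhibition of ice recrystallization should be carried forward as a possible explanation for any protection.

Rationale. A comparison of pectin solution with buffer cannot by itself exclude this mechanism, because some inhibition appears only with cells. Sodium hyaluronate of roughly 136 kDa and 8% sheep red cells each leave grain size much as it is in buffer, but together reduce it by about two fifths. This behavior has not been established for pectin or yeast, so the study will measure it in the intended formulation.

Groups. Each run will contain buffer (A), pectin in buffer (B), washed yeast in buffer (C), and pectin with washed yeast (D). Pectin will be at 2 mg/mL and yeast at 10% wherever present. There will be at least three independent runs, each with fresh solutions and a separate culture divided between C and D.

Measurement. A 6 μL droplet will fall approximately 1.5 m onto a slide at −78 °C and then be kept at −8 °C for 20 minutes. Each field will be scored as the mean size of its ten largest grains. Field scores will be averaged within each preparation, which is the unit of analysis.

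Comparisons. The primary outcome is the fractional reduction with yeast, 1 − D/C. Using C as the reference prevents any effect of yeast alone from being credited to pectin. The secondary outcome is the cell-free reduction, 1 − B/A. Both, and their difference, will be reported with confidence intervals.

Validity. An established inhibitor will be run with and without yeast. Since yeast could mask a change, a negative finding will be accepted only if this control succeeds in both.

Decisions. Smaller grains will be reported as inhibition, with no inference about its origin or its contribution to viability. A reduction wholly or largely dependent on yeast will keep the mechanism under study, with yeast in later assays. Equal reductions will allow cell-free follow-up. A valid negative in both comparisons will direct work to other mechanisms first.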